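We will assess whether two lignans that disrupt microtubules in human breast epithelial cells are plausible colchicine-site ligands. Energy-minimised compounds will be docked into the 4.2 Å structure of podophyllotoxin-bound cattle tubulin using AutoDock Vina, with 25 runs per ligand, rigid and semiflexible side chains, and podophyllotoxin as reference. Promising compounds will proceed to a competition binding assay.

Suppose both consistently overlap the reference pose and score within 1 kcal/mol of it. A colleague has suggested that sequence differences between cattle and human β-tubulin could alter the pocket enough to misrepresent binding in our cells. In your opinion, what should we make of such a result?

A lignan entering a human breast cell encounters tubulin dimers cycling between straight polymer and a curved, soluble form. To occupy the colchicine site, it must settle into a largely hydrophobic pocket in β-tubulin, next to the α subunit. The podophyllotoxin-bound structure represents that receptive, curved state, so it is a suitable model.

Would the molecule feel different surroundings in cattle tubulin? That would require substitutions among the residues it touches, but corresponding cattle and human β-tubulin isotypes are nearly identical, and the pocket is highly conserved. Differences between isotypes within either species, such as the serine replacing a pocket cysteine in βIII, matter more. Even these are more likely to adjust affinity than abolish binding, so the species concern does not change the interpretation.

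The molecule would also meet moving side chains and water, which the model captures poorly. At 4.2 Å, side-chain positions are uncertain, and a pocket already shaped around podophyllotoxin favours similar lignans. Semiflexible docking helps only partly, and Vina's errors of roughly 2 kcal/mol exceed the score differences here. This prevents ranking affinities or trusting individual hydrogen bonds, but still allows a judgement that the compounds fit.

Provided redocked podophyllotoxin recovers its crystallographic pose, both lignans should be regarded as plausible colchicine-site ligands, consistent with their disruption of cellular microtubules. The cattle structure is an appropriate stand-in, and both compounds should proceed to the competition assay, which will test whether they actually bind there.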